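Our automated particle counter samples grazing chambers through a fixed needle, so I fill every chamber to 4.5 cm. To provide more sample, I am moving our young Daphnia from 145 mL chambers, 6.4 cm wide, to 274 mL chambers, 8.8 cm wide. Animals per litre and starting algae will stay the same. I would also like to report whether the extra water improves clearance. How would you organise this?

A quick comparison could credit extra water for a gain caused by shape. Widening drops your depth-to-diameter ratio from 0.70 to 0.51, and relatively flatter water favours faster swimming and higher clearance, even when oxygen and ungrazed counts are identical. Deepening does the reverse.

Preserve 0.70 by putting the 274 mL in a chamber about 7.9 cm wide, filled to 5.6 cm, and adjust its mounting to suit the needle. Because absolute depth still changes and this scaling is unproven, ideally run both volumes at both ratios and test their interaction.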